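A hundred bases is all that a typical PCR target covers when testing whether papillomavirus DNA has broken and integrated into a chromosome. Breaks elsewhere leave that target untouched, so those integrations never reach the tally.

Protein blots have their own omission. After treatment with S-nitrosocysteine, the enzyme PTEN takes an oxidized form that a common antibody barely sees, probably because its binding site is hidden. Oxidation is therefore underestimated. By different routes, both assays report part of a category as the whole.

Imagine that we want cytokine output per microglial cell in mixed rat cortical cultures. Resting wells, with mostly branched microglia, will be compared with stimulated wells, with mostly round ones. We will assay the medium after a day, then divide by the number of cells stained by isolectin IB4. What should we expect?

The divisor pools different forms under one detector, and it shrinks whenever a form goes unrecognised. Branched cells correspond to the distant breaks and the hidden protein. Because this count is a denominator, missing them inflates output per cell, chiefly in resting wells. Stimulation will probably look weaker than it is.

In such cultures IB4 labels round, activated microglia strongly, while branched ones can merge with the astrocyte background. Divide by an Iba1 or CD11b count instead. Stain sister cultures together, starting anti-Iba1 at 1:800, and count nuclei in positive cell bodies over at least ten random fields. Report round, IB4-bright cells separately.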